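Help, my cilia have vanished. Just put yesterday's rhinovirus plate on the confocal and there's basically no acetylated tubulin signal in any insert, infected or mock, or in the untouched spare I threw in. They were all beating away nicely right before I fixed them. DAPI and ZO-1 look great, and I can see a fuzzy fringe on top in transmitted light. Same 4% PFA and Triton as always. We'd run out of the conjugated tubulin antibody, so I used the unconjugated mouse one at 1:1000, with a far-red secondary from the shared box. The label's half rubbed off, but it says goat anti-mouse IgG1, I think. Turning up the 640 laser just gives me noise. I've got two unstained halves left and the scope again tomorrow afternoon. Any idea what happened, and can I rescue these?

Your cilia are almost certainly still there, and the secondary is the likely culprit. The usual mouse acetylated tubulin antibody, clone 6-11B-1, is IgG2b, so an IgG1-specific secondary won't detect it. Check the clone on your primary's tube.

You should be able to rescue these by tomorrow:

- Take a stained piece, soaking off the coverslip in PBS if it's in non-setting mountant. Wash, then add a trusted anti-mouse IgG2b or IgG (H+L) secondary at 1:500 for one to two hours at room temperature. The primary should still be bound. If your ZO-1 antibody is mouse, use anti-IgG2b to avoid labelling junctions too.
- Tonight, put one unstained half in primary at 1:500 at 4°C, then add the new secondary in the morning. Keep the last half in reserve.

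If the restained piece lights up, the old secondary was mismatched or dead, and you can treat the rest the same way. If only the fresh half works, repeat both antibody steps on the others.

If both stay dark, check the 640 laser and detector settings with a known far-red slide. If that looks fine, borrow another tubulin primary or try rabbit anti-ARL13B on the last half, in a channel you know works.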